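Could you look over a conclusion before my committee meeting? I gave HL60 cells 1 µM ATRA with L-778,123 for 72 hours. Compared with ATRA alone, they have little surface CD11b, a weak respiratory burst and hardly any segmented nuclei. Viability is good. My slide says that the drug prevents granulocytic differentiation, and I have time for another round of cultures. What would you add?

Hold that slide until you have RNA. Continuous L-778,123 suppresses all three of your readouts in HL60 cells that are still differentiating, so their agreement cannot establish a block. Impaired trafficking probably explains the staining, though that is an inference.

Repeat with untreated, drug-only, ATRA plus vehicle, and combination flasks. On Day 3, run RT-qPCR for ITGAM, ITGB2 and JAML. Subtract a verified stable reference's Ct from each target's Ct, subtract the untreated difference to get ΔΔCt, and report 2^(−ΔΔCt). If the combination resembles the ATRA control and clearly exceeds the other two, the program is running. Keep your present conclusion only if induction fails in viable cells.

For confirmation, wash both agents out of duplicate ATRA flasks, with and without drug, at 24 hours. Your ATRA dose is below the 5 µM known to suffice as a pulse, so if the washed vehicle flask fails to differentiate, restore ATRA to both. Expect surface CD11b and burst on Day 3, with nuclei still unlobulated.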